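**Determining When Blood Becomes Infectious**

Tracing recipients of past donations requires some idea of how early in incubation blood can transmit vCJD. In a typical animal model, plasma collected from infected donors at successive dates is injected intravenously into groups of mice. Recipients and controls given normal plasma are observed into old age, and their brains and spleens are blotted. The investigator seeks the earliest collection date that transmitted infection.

Negative blots cannot clear a collection date. Plasma recipients, including outwardly healthy old mice, may harbour abnormal prion protein demonstrable only in spinal sections, while others develop transmissible illness with none detectable. Blotting alone may therefore place the onset too late.

Perform immunohistochemistry on cervical, thoracic and lumbar cord from all recipients, and assess brain and cord lesions blind against the controls. Report the earliest date yielding abnormal protein anywhere and, separately, the earliest yielding unexplained neurological signs or lesions. Reserve "no infection detected" for animals free of signs, lesions and abnormal protein.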